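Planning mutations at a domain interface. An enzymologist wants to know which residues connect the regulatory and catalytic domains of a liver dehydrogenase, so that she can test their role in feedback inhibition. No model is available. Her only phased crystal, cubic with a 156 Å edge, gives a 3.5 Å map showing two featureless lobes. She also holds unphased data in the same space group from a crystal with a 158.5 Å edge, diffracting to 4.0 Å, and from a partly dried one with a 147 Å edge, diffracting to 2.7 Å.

Choosing residues requires the 2.7 Å structure, but that crystal should be used last. Its contraction may have shifted the domains, so averaging it under one operator could smear the very interface in question. Begin cross-crystal averaging with the 158.5 Å form, whose molecule probably matches. Use the improved density of each domain as a separate molecular-replacement probe in the dried form, then phase, build and check Rfree. This route is not widely tested, so select mutations only where side chains are clear, remembering that drying may have altered some contacts.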